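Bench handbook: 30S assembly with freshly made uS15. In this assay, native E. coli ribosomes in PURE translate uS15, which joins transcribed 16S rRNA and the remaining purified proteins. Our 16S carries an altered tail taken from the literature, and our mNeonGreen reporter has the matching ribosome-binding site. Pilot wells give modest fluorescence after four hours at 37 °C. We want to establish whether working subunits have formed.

The ribosomes making uS15 can also encounter the reporter. New, unmodified subunits are weak, so slight native translation could explain the glow.

1. Test the published Shine–Dalgarno (SD) reporter and a normal reporter with native and engineered subunits separately, subtracting no-16S blanks. Labs see anything from undetectable leak to about 10%, so we need our own value.
2. Calculate leak as native output from the candidate divided by native output from the normal reporter. Calculate discrimination as engineered divided by native output from the candidate. Choose low leak and high discrimination, because bright pairs can distinguish poorly.
3. If it leaks, try complementing both the standard strong SD and the anti-SD, preserving antiparallel pairing and start-codon spacing. Native subunits should bind poorly, and leak can reach background, about 2%. Retest to confirm, and supply bS1, which this pair needs.
4. Leave the uS15 gene's SD normal so native ribosomes translate it. New subunits may read it too, since only the reporter must be exclusive.
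5. Omit the 16S template from the complete mixture. Fluorescence should fall to background.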